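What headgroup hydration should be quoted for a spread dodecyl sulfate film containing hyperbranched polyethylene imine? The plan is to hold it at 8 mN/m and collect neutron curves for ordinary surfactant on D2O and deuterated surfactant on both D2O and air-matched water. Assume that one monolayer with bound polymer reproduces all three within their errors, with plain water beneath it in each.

A layer's scattering length density is ρ = Σφᵢρᵢ, where φᵢ is each component's volume fraction and ρᵢ its known density. Isotopic substitution changes ρᵢ, so several curves jointly determine shared fractions.

Sharing needs testing when any curve shows material below the monolayer. In this mixture at 40 mN/m, deuterated surfactant on D2O resolves no patches, although the other two combinations give roughly 40% coverage.

Here, no curve shows such material and one structure describes them all. Fit them together as usual and quote the headgroup layer's water fraction, 1 − φ(heads) − φ(polymer).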